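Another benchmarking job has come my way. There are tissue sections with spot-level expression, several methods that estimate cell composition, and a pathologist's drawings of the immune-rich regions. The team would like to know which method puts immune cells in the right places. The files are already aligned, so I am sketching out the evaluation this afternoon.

I can't assume the drawings capture even all the dense infiltrates. If one was skipped, detecting it lowers a method's score. Before calling blank areas negative, I'll gather the unmarked spots any method rates highly, an equally large random sample, and some annotated positives. An independent pathologist will grade the shuffled crops without knowing their groups or predictions. Should the disputed spots look like the positives and grade above the random sample, I have evidence of gaps in the labels. I'll trust a ranking only if it survives both correcting reviewed spots and excluding disputed ones.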